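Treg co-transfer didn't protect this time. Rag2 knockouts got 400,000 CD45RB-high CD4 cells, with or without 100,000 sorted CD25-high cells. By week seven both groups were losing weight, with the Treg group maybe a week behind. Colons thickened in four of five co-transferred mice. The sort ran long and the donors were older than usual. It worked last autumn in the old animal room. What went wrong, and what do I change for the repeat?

My best bet is that you delivered too few functional Tregs. One Treg per four effectors can protect, but it leaves little margin, and the week's delay fits partial suppression. A long sort reduces viability, while older donors carry more activated conventional cells that can contaminate a CD25 gate.

The other serious candidate is the room. Different flora, particularly Helicobacter, can make this colitis aggressive enough to overwhelm a previously adequate dose. Compare your effector-only weight curves with last autumn's. Earlier or steeper loss points to the room, while similar curves point to the Tregs. Ask for both rooms' health reports and send faeces for Helicobacter PCR.

If any mice remain, stain mesenteric nodes and colon for Foxp3. Scarce Tregs suggest poor input or survival, whereas plenty suggests they were outmatched. Get blinded histology too, since weight and thickening can hide partial protection.

For the repeat, use donors aged 6 to 10 weeks and enrich CD4 cells magnetically to shorten the sort. Take CD4+ CD45RB-low cells with the brightest CD25, collect into cold medium with serum, then wash into PBS and inject promptly. Count live cells just before injection and stain an aliquot for Foxp3, aiming for at least 90% on both viability and purity. A Foxp3 reporter donor makes this easier if you have one.

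Keep 400,000 effectors and run three groups of five or six: effectors alone, with 100,000 Tregs and with 200,000 Tregs. Protection at both doses implicates the last preparation, while protection only at 200,000 suggests this room needs more. If mice are limited, drop the lower dose. Match sexes, mix groups within cages and, if possible, use CD45.1 and CD45.2 donors so you can track each population.

If verified Tregs still fail at 200,000, try equal numbers of Tregs and effectors, or recipients from a cleaner source housed separately.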